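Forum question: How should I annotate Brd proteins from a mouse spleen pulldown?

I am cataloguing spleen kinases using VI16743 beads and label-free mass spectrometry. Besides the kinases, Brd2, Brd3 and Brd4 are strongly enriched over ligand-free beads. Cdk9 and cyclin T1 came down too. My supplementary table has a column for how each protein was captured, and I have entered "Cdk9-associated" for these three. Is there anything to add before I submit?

Best answer: Change all three entries to "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Kinase inhibitors can occupy bromodomain acetyl-lysine pockets, even without a recognizable acetyl-lysine mimic. Chemically diverse immobilized inhibitors, including VI16743 and linkable SB203580, enrich this trio together.

Your best clue is Brd2 and Brd3. They lack the C-terminal motif that Brd4 uses to recruit Cdk9-cyclin T, so that interaction cannot account for the whole family. Finding Cdk9 tells you little, since broad-spectrum beads capture it anyway. Your current annotation risks hiding three targets of the ligand.

The evidence for VI16743 is enrichment alone, so keep the word "putative" until you have tested it. Treat separate portions of spleen lysate with dose series of free ligand, a BET bromodomain inhibitor such as JQ1, and a selective Cdk9 inhibitor. Free ligand establishes only specificity, because partners leave with their targets. If JQ1 removes a Brd protein that stays bound when Cdk9 is displaced, direct binding is supported. If it follows Cdk9 off the beads under the kinase-selective competitor, indirect capture is supported.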